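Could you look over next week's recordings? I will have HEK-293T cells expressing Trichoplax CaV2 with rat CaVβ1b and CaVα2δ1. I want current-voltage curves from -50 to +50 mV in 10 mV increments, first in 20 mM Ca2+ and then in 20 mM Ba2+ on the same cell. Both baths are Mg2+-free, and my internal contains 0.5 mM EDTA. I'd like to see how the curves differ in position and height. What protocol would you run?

Put a 50 ms prepulse to -200 mV immediately in front of every test step. In your preparation, Ca2+ currents are stable without it, but Ba2+ currents lose amplitude with each successive pulse. Your first curve would therefore look fine, while the second would be increasingly undersized as you worked toward +50 mV. You could mistake that effect of order for a difference between the ions. The prepulse prevents the progressive loss.

Here is the sequence I would follow.

First, build a single waveform that holds at -100 mV, drops to -200 mV for 50 ms, goes straight to the test voltage and returns to -100 mV. Allow 30 s between sweeps. These settings work, though they aren't known to be the best possible.

Second, keep your subunits and solutions as planned, since they match those in which this remedy works.

Third, record the Ca2+ series with that waveform. The prepulse appears to leave those currents unchanged across test voltages, and including it keeps your two curves comparable.

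Fourth, exchange the bath for Ba2+ and run the identical series. Have the prepulse in place from the very first Ba2+ sweep, including any pulses you use to monitor the exchange. Don't spend cells on doubling the rests or chasing residual Ca2+, because without the prepulse the loss still occurs at 60 s intervals and in a Ba2+-only bath.

Fifth, measure the peaks and plot them against voltage for each ion. At +10 mV, expect Ba2+ to give about one and a half times the Ca2+ current. An initial Ba2+ pulse without the prepulse would give nearer four times, so the steady response is distinctly smaller. It isn't settled which of those ratios tells you how well the ions permeate.

Finally, overlay the two curves and give the prepulse voltage and duration in the legend, right beside your amplitude ratio.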